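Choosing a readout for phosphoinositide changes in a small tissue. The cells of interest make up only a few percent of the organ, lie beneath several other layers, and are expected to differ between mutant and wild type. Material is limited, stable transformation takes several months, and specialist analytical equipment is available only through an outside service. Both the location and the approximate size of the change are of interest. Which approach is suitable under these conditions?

Use a genetically encoded fluorescent lipid sensor, imaged by confocal microscopy in the intact tissue. It can give both location and relative size, whereas an extract dilutes the signal: a doubling in 3% of cells adds only about 3% to the total.

Cross an established sensor line into the mutant if one exists, and compare mutant and wild-type siblings carrying the same insertion. Otherwise, start transformation now, using a modest, cell-specific promoter so that overlying layers stay dark. Include a cytosolic reference fluorophore, and measure normalised membrane-to-cytosol ratios at matched depth in about ten individuals per genotype. Check the range with a treatment known to shift the lipid, and run a non-binding sensor control. The ratio ranks changes but is not a fold change in lipid.

For PI(4,5)P2 in Arabidopsis roots, avoid relying on PH-PLC alone, as it can miss large rises even if it responds to a control such as salt. A higher-affinity sensor may do better, but needs validating. Treat an unchanged ratio as inconclusive, and cross-check by antibody staining or lipid measurement.

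The alternatives suit particular situations:

- Two-photon imaging helps when confocal signal fades, often beyond 50 to 100 µm. Try a water or silicone immersion objective first.
- Antibody staining of sections gives a provisional answer within weeks while lines are being made, though it is sensitive to fixation and detergent.
- Outsourced mass spectrometry is worthwhile if the change proves organ-wide or the cells can be enriched quickly. It loses location and usually does not separate positional isomers.

Before committing months, image any existing fluorescent marker in those cells to check that you can resolve their membranes.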